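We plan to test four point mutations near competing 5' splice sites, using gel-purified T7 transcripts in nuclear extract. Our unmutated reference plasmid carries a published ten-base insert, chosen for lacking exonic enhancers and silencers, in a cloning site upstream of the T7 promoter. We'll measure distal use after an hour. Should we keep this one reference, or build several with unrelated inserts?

A sole baseline containing a nominally neutral addition is worth questioning, because that addition may imitate the effect under study. Placed between competing splice sites, such an insert can supply an intronic element that suppresses the proximal site, hiding the same behaviour in the test constructs.

To do so, however, it has to be in the RNA. Yours lies upstream of the promoter, so it isn't transcribed, and only purified RNA enters the extract. References with different inserts there would all yield the same splicing substrate.

Keep the one you have. Splice its transcript alongside the four mutants in replicate reactions, and compare their distal fractions directly with its value.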